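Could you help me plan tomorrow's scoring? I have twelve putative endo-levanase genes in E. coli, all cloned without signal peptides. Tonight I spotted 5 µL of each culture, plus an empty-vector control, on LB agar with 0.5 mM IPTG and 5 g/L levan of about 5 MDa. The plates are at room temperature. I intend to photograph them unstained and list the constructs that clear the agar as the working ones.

List cloudy halos as candidates too. Partial digestion can make levan agar more turbid, so even a very active clone may show no clearing overnight.

Cut plugs from each zone, its border, distant agar and the empty-vector spot. Melt them at 100°C and run 0.5 µL on silica thin-layer chromatography beside levan and small sugar standards. Intact levan stays at the origin, while an oligosaccharide ladder missing from distant and control plugs supports endo-cleavage. This appearance is known from just one enzyme and one levan, so let the chromatography settle your calls.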